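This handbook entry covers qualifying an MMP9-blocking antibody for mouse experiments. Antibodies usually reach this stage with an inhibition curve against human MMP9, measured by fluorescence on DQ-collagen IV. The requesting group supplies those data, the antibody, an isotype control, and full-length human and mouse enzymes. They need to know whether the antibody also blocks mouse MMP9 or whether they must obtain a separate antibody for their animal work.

Make this decision on gelatin or a peptide. Commercial DQ-collagen IV is human, and active mouse MMP9 reportedly produces no detectable signal on it at 1 nM. Dark antibody wells could then be mistaken for complete blockade, or their similarity to untreated wells for a lack of effect.

1. Write down the species of every enzyme and substrate, because each combination needs its own validation.

2. Activate both enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35. The full-length proteins are supplied in latent form.

3. Read 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human or 1 nM mouse enzyme, alongside no-enzyme blanks. Both enzymes cleave gelatin, so failure here points to activation or quality.

4. Run a dilution series and choose concentrations where initial rate is proportional to enzyme. Compare preparations by (sample slope − blank slope) / enzyme concentration, since the starting concentrations are not an activity ratio.

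5. Without antibody, incubate each enzyme at 1 nM with 25 µg/ml DQ-collagen IV for three hours at 37°C, exciting at 495 nm and reading at 515 nm. Expect only the human signal to leave the baseline. This local check matters because evidence for the mouse result is limited.

6. Keep a mouse preparation that is flat on collagen if it cleaves gelatin and human MMP9 cleaves that collagen lot. Together, these controls show that both reagents work.

7. Titrate the antibody and isotype control against both enzymes on gelatin. Calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Require an uninhibited signal clearly above the blank, because otherwise the denominator is noise.

8. Base the recommendation on these matched curves and name the substrate in the report. They do not establish protection of collagen IV in animals.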